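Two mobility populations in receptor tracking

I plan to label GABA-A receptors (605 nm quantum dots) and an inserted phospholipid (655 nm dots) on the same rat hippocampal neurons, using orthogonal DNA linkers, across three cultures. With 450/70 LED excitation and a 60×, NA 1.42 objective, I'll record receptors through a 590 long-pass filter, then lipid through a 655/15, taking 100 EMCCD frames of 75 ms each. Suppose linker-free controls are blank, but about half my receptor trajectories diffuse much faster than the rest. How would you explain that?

Before assigning the two populations to receptor states, consider what reaches the camera in each recording. Your 450/70 light excites both kinds of quantum dot efficiently, because both absorb strongly in the blue. The 655/15 filter isolates the lipid dots well, but a 590 long-pass transmits both 605 and 655 nm emission. The EMCCD cannot distinguish colours, and recording sequentially doesn't help when both labels are present throughout. The lipid dots will therefore appear in your receptor movie at essentially full brightness. With similar labelling densities, they would supply about half the trajectories.

Your controls would not reveal this. Blank linker-free samples show that dot binding requires the linkers, and orthogonal sequences keep each dot on its intended target, but neither tests optical separation.

There is a reasonable biological alternative, since GABA-A receptors move slowly when held at synaptic scaffolds and faster outside synapses. That heterogeneity is probably present in your real receptor tracks. However, a phospholipid should generally be faster still, at roughly a few tenths of a µm²/s against hundredths to around a tenth for receptors. For extrasynaptic receptors to explain most of the fast half, lipid dots would have to be scarce, which you can check by counting them in the 655 recording.

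The likeliest explanation is that most of your fast “receptors” are lipid-bound 655 nm dots seen through the long-pass filter. Replace it with a band-pass centred near 605 nm, such as 605/15 or 605/20, and image singly labelled neurons through each filter. I would expect lipid-only cells to give fast tracks through the 590 long-pass, with diffusion coefficients matching those in the lipid channel, and the fast fraction on dual-labelled cells to shrink sharply with the band-pass. Because the dots move and blink between sequential recordings, subtracting lipid tracks afterwards would be unreliable, so change the filter before collecting the data.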